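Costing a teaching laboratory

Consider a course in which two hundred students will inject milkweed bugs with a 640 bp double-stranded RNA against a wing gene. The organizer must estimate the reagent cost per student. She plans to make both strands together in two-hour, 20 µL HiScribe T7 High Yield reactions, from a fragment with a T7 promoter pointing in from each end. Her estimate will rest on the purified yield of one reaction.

Change the template before calculating costs. In these reactions, outward-pointing promoters with separate target copies produce about three to seven times more duplex, so her design would inflate the bill.

Place two T7 promoters back to back, 225 bp apart. Put a target copy beyond each, both in the same orientation, followed by terminators. Linearize the plasmid in its backbone, transcribe, remove the DNA, trim single-stranded tails with RNase T1 and purify. Divide the class's RNA requirement by this measured yield, and budget for that many reactions.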